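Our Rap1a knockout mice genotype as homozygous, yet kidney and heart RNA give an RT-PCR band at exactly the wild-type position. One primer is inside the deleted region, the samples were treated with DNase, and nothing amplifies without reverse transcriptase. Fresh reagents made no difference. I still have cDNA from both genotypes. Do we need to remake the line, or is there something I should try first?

Keep the line for now. Mouse Rap1a has two transcribed retrocopies, which can supply both primer sites even in a true knockout. Neither DNase nor no-RT controls exclude their RNA. Locate them by searching mouse assemblies with the spliced mRNA, then align all three sequences and find a restriction site present only in the parental amplicon. Digest both genotypes' products, using pure parental product to verify cutting. Fragments in wild types alone show that the intact transcript is gone. Confirm by sequencing several knockout clones, and suspect contamination or the mice only if parental sequence appears.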